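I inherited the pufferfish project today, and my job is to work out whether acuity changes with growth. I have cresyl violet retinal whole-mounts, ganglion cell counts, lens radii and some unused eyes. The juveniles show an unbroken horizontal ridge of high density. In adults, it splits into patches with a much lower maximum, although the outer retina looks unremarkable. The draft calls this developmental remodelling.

Before I believe that, I need to exclude leftover vitreous. It can grip the central meridian most tightly, so the densest cells stain poorly while outer counts stay plausible. The adult maximum could really be two or three times higher. That is only a suspicion until I look.

I will compare central and outer staining on every slide. Wherever the ridge is washed out, I will mark the data as missing and dissect another eye, carefully clearing the gel from that strip. Only uniformly stained retinas will enter my comparison of topography and acuity.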